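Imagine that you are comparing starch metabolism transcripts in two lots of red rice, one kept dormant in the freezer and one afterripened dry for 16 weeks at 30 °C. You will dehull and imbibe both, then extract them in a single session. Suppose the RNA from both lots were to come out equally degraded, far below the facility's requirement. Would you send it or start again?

An RNA Integrity Number comes from an electrophoresis trace. As RNA breaks, the ribosomal peaks shrink, smaller fragments accumulate and the score falls. The instrument sees the total damage, whether it occurred in the seed or on your bench.

Now, sometimes a modest score deserves acceptance. In at least one strongly dormant red rice, warm-afterripened seeds give about 6–7 after imbibition and still germinate fully, while dormant seeds give 8–9. When that gap survives a second extraction method, you sequence both groups and report the confound.

But look at the dormant lot in our example. It is just as degraded as the other. Those seeds were never afterripened, and their RNA should have scored high. Afterripening cannot account for this, so you read it in the ordinary way, as a failed preparation.

Check whether the powder thawed, replace suspect reagents, and make sure your protocol handles starch. Then set this batch aside and extract both lots again.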